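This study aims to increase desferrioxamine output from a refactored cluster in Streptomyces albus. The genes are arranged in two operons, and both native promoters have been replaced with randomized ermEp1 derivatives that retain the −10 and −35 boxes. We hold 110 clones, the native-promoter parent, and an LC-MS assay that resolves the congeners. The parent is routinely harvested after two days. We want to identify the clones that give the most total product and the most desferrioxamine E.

The primary comparison will use each strain's own best harvest time. Constitutive replacements can postpone production by roughly half a day and extend it by days, so a shared two-day harvest could reject the best clones.

We will screen the library at about 90 h, then grow the leading clones and the parent in triplicate. Dry biomass and every congener will be measured every 12 h for at least 96 h, with additional samples at 16, 20 and 28 h. Cultures still gaining product will be followed to a plateau. Onset will be reported as the interval from the last negative sample to the first positive one.

Reporter fusions, sampled on that schedule in the same host and medium, will distinguish promoter timing from strength. Specific activity will equal (sample activity − promoterless activity) / dry biomass, and cluster RNA will confirm expression.

Total product and desferrioxamine E will be ranked separately, with single replacements as controls for operon balance. Because evidence for the delay comes from a different cluster, we will treat it as a prediction to test.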